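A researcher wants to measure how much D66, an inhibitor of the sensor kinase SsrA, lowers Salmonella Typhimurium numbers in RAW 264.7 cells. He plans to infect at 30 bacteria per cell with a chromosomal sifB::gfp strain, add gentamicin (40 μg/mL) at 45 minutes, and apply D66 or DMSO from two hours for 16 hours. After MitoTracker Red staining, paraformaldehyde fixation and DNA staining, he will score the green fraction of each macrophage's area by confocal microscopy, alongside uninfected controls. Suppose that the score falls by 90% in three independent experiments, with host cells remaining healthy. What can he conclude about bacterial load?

It helps to trace how a bacterium becomes a green pixel. Bacteria enter the macrophages, gentamicin kills those left outside, and D66 arrives only at two hours, so both groups start with the same load. Inside the vacuole, SsrA senses the environment and activates SsrB, which switches on the SPI-2 regulon, including sifB. Only then is GFP made. After fixation, a bacterium contributes to the score only if it holds enough GFP to pass the threshold.

The reporter therefore sits directly downstream of the drug's target. If D66 inhibits SsrA as intended, living bacteria will go dark and drop out of the count. Could GFP made before dosing preserve the signal? Probably very little of it, because induction is still getting under way at two hours, and any division dilutes that early pool. Control bacteria meanwhile keep making GFP for another 16 hours. Since sifB depends strongly on SsrA and SsrB, dimming alone could account for the whole 90% fall. MitoTracker and uninfected controls address host health and background, but cannot recover the missing bacteria.

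A real decrease is also plausible, because SPI-2 supports replication in macrophages. However, fewer bacteria and dimmer bacteria both shrink the green area, and this score cannot separate them. Three experiments would simply reproduce the same ambiguity.

He can conclude that D66 reduces the sifB reporter signal, consistent with SsrA inhibition, but he cannot claim a 90% reduction in load, or establish any reduction from this score alone. It will probably overstate the true effect. He should wash and lyse the macrophages and plate for colonies at two and 18 hours, normalizing to macrophage number. For imaging, he should count bacteria using anti-Salmonella LPS staining after permeabilization, or a constitutive fluorescent marker independent of SsrB, keeping sifB::gfp as a readout of pathway activity.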